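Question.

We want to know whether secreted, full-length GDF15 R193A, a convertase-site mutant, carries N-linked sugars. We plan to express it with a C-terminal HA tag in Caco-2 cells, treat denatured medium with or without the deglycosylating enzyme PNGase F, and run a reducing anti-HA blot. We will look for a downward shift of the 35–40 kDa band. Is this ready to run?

Model answer. The cells' own GDF15 is no concern, since it lacks the tag. More interesting is the reliance on a disabling mutation, because these often leave some function behind. Bacteria lacking a supply enzyme for a surface sugar, for example, still respond to an antibacterial protein that needs that sugar, possibly because a little remains.

Such a remainder misleads when the conclusion requires it to be zero. R193A resists cleavage in SW480 but yields mature-sized protein in Caco-2, perhaps through a second motif at residues 209–212. Calling it uncleavable would therefore require a search for backup sites and validation in each host.

This experiment makes no such claim. Mature protein runs at 12–15 kDa, far from the band being read, and cannot change whether that band shifts. Run the treated and untreated samples side by side as planned, and take a downward shift as evidence of N-linked sugars.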